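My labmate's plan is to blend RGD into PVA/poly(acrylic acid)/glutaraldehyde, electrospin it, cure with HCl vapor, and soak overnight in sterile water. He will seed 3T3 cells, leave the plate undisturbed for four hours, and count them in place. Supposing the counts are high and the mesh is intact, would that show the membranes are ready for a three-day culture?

It would not. Unshaken counts include loosely resting cells, and an intact mesh still loses blended RGD in water, so clumping and detachment build up later. He should replace the water with 1 M NaOH for 12 hours to keep the peptide in place, then wash with medium until its pH stays normal. Have him count after 10 minutes of shaking at 50 rpm, alongside water-soaked RGD membranes and NaOH-treated plain PVA. He should start the longer culture once the treated RGD membranes outperform both.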